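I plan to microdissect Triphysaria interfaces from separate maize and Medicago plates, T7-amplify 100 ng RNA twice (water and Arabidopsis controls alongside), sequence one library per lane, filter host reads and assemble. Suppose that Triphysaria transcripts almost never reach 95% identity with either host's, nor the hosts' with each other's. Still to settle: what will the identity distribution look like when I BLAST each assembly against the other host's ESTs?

Separating reads by identity works best on distantly related organisms, with alignments long enough to reflect their divergence and samples that have stayed apart. The stated divergence supplies the first condition. Each assembly should contain parasite transcripts and some residual sequence from its own host, and neither should closely match the other host.

Cross-contamination could nevertheless add a peak at 98–100%, since the filter for one host would not remove reads from the other. To distort the baseline, it would have to supply enough reads to assemble hundreds of foreign contigs. Separate plates and lanes remove the main routes, including index misassignment, and 100 ng is a substantial input against which trace carryover stays small, because T7 amplification boosts both roughly equally. The water control would reveal gross reagent contamination. A few contigs from abundant transcripts are plausible, but a sizeable peak is unlikely.

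Amplified RNA is also shorter and more 3′-biased than ordinary library material. Divergent untranslated regions will often find no match, while short conserved stretches or poly(A) tracts can give misleadingly high identities. Masking low-complexity sequence and requiring roughly 100 aligned bases should keep this effect minor.

The expected result for both assemblies is therefore many contigs without a hit and, among those that align, one broad peak at roughly 75–85% identity, falling away through the low 90s. Very few hits should reach 95%, mostly ribosomal, organellar or other exceptionally conserved sequences. That distribution provides a sound baseline and supports a host-filtering cutoff of about 95%.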